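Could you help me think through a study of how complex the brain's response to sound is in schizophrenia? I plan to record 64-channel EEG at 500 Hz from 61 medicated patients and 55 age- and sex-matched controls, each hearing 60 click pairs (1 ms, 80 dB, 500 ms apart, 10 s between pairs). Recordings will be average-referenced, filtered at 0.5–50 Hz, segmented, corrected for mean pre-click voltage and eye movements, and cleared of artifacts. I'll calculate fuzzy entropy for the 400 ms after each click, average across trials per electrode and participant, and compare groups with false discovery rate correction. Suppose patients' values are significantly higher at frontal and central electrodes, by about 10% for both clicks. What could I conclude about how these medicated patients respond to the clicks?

I first ask what is in those 400 ms. A single trial is mostly ongoing EEG, typically tens of microvolts, with a click response of a few microvolts on top. Its fuzzy entropy will therefore largely describe the background, and averaging entropy values across trials preserves that contribution. Subtracting mean pre-click voltage doesn't help, because it shifts the trace without changing its irregularity.

Could background alone produce a 10% difference? I think it easily could. Schizophrenia, medication and arousal can all alter the ongoing spectrum, and less alpha or more fast activity, including residual muscle activity below 50 Hz, tends to raise entropy. A similar elevation after both clicks is just what I would expect from a standing difference. Patients could start 10% higher and respond exactly as controls do, or start higher and change less.

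Fortunately, the 10 s gaps supply the missing comparison. I would calculate entropy with identical settings for a 400 ms window shortly before the first click, subtract it from each post-click value, and test whether those changes differ between groups. I wouldn't use the interval before the second click as a baseline, since it contains the first response.

As planned, I could conclude only that these medicated patients have about 10% higher frontocentral EEG entropy during a paired-click task. I couldn't say that their response to sound is more complex, or separate illness from medication. A claim about the response needs a group difference in the change from pre-click entropy.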